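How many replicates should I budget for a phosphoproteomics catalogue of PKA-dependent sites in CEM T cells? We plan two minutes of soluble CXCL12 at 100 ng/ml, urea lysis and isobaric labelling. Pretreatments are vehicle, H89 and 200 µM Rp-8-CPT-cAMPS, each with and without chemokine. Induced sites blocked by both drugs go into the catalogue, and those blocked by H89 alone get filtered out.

Replicate numbers depend on effect size, and yours depends on a competitive inhibitor holding up while the pathway is driven hard. If stimulation supplies more of the natural ligand, that ligand can reclaim the target. Extra replicates then give you a precise measurement of an inhibitor that isn't inhibiting.

Your Rp compound has to keep cAMP off PKA. Although CXCL12 uses a Gi-coupled receptor, it produces a quick cAMP rise in CEM cells, at least partly dependent on calcium. At 100 ng/ml the antagonist fails to prevent centrosomal actin loss, probably for this reason, yet it works at 25 ng/ml. I'd suspect the same of your phosphosites, in which case the filter would discard real PKA targets as H89 artefacts.

Spend the first samples on a pilot at 100 and 25 ng/ml, holding the antagonist at 200 µM for 30 minutes. Blot for phosphorylated PKA substrates, comparing each treatment with its own baseline. If competition is the trouble, inhibition should improve at the lower dose. Choose a dose where vehicle cells respond clearly and the antagonist acts, and calculate replicates from the effect and variance there. Until then, label sites blocked only by H89 as unresolved.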